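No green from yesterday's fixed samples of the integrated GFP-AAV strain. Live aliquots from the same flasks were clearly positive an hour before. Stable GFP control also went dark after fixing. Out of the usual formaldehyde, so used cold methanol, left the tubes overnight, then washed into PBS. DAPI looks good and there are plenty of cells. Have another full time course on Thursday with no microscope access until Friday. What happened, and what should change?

The methanol almost certainly killed the fluorescence. It denatures GFP, and overnight exposure can also let soluble protein leak out, while DNA still stains well. Your stable control going dark too points away from the AAV tag.

For Thursday, borrow or order formaldehyde, ideally methanol-free 16% ampoules. Add it straight to each sample to 2 to 4% final, so that tagged GFP isn't degraded during spins. Fix for 15 to 20 minutes at room temperature, wash twice in PBS at pH 7.4, and store dark at 4 °C until Friday. Buffered formalin is a reasonable substitute, but avoid ethanol, acetone and glutaraldehyde, the last because it autofluoresces.

Test both strains beforehand, comparing live, freshly fixed and overnight-stored cells, with a GFP-negative control. Expect some dimming, so fix every time point identically. Mount in PBS and keep nail polish away from the sample.

If you can't get formaldehyde, read live samples on a cytometer or plate reader as you collect them, or move the experiment. Holding live cells overnight is unreliable, even with chloramphenicol, because degradation and maturation can continue.

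Yesterday's fluorescence is unlikely to return. If those samples matter, anti-GFP staining may detect what remains, though bacteria will need lysozyme permeabilization and the result will be only roughly quantitative.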